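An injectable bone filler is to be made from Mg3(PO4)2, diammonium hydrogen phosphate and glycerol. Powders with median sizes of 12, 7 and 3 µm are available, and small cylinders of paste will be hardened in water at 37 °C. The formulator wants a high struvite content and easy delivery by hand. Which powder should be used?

Start with the 12 µm powder. Struvite needs six crystal waters, which must enter from outside. Fines appear to obstruct that entry, even in small cylinders, so the monohydrate dittmarite can almost completely replace struvite while conversion stays about the same. If injection is stiff, replace a quarter of the Mg3(PO4)2 with the 3 µm grade. This costs some struvite but lowers the force, probably through better packing, whereas fine powder alone can raise it. The evidence comes from one recipe, so confirm your choice by measuring syringe force and quantifying both hydrates by diffraction.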